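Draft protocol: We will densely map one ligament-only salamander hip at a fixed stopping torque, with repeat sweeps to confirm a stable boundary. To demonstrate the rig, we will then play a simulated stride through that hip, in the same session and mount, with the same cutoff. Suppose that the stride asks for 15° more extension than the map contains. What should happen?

Comments: This resembles using a sampled extreme to predict what lies outside the sample. That can fail when the individual, loading or fixation changes, and living salamanders can walk about 20° beyond cadaver hip limits.

Here, though, nothing is carried over to another animal or to life. The map predicts the behaviour of the very joint that produced it, under unchanged conditions. Expect the rig to halt short of full extension, and use the boundary as measured.

1. Map the hip as drafted.
2. Mark where the stride first leaves the map.
3. Play the stride, expecting the cutoff to trip near that frame.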